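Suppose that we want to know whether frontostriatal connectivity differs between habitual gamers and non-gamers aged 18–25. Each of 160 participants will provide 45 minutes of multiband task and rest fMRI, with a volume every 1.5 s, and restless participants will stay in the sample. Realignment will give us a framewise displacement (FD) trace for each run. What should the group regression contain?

FD sums the absolute changes in head position between volumes. Ten frames of 0.10 mm have the same mean as nine of 0.05 mm and one of 0.55 mm, so averaging loses spikiness. Reordering frames also preserves the mean, so it loses frequency content and autocorrelation. In young adults, magnitude covers only about half the variance across FD features.

We therefore describe each run's distribution by its mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. For timing, we take the three wfbmesti Hurst estimates from MATLAB and two maximal overlap wavelet measures: the variance fraction at 0.01–0.08 Hz, and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz).

These twelve overlap. After averaging across runs and standardizing, five principal components retain nearly all their variance, giving:

connectivity = intercept + b × group + c × mean FD + Σ dₖ × PCₖ + error, for k = 1 to 5.

It remains unproven that these terms reduce bias. We therefore compare groups on the components, test the dₖ jointly, and report b with and without them.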